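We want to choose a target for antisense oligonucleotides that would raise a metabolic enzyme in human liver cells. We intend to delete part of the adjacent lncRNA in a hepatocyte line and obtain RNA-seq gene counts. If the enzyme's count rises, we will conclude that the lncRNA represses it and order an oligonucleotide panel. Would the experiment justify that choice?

Not by itself. Your purchase assumes that losing the RNA raises the enzyme's message. Yet a count sums that message and any transcripts entering from outside. Deletions can create such transcripts, even toward divergent genes, as a Hotair deletion does in mouse embryos. Whether yours does needs checking.

An entering transcript must cross the intervening DNA. Therefore, compare strand-specific coverage through both flanking genes in matched edited and unedited cells. If an extension reaches the enzyme gene only after editing, consider it a possible cause, record an allele effect, and hold the order.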